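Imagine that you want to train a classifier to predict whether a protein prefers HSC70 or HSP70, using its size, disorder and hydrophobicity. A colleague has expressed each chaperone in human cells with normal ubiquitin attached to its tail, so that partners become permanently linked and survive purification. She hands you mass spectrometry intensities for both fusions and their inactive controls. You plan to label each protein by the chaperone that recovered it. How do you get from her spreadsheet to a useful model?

First, ask her to rebuild both fusions with K48R ubiquitin, because your training labels depend on that residue. With the normal version, HSC70 can lose virtually its whole partner list while HSP70 still yields hundreds of proteins. Shared partners then get labeled as HSP70-specific. Cross-validation will not expose the mistake, since your held-out labels are wrong in the same way.

Why would such close relatives behave so differently? Lysine 48 can seed the ubiquitin chains that the proteasome recognizes, and HSC70 already helps deliver proteins for destruction. Its fusion is probably destroyed along with whatever it caught. I say probably because that mechanism is inferred, and the evidence comes from a single cell line. You could compare both variants on blots, with and without a short proteasome block, although that diagnostic is unproven.

Now let us build labels you can trust. Alongside each K48R bait, make a version missing the final two glycines, called ΔGG, and include ubiquitin alone. Verify that the active bait produces a ladder of conjugates and that ΔGG does not. Then purify about twelve samples of each under denaturing conditions. Halving that number may cost you most of your hits.

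Normalize the intensities to recovered bait, and fill in missing values from the lowest 5% of intensities. For every protein, divide the active mean by the ΔGG mean. Shuffle the sample labels 1,000 times to get p-values, and hold the false discovery rate at 5%. Discard the ubiquitin-only hits, repeat the experiment independently and favor the proteins that return. You should see HOP, HIP and HSP90.

Finally, if your model concerns clients, run a substrate-binding mutant, such as HSC70 V438F, also with K48R. Likely clients drop out while major co-chaperones stay. At that point you can assign preferences and start training.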